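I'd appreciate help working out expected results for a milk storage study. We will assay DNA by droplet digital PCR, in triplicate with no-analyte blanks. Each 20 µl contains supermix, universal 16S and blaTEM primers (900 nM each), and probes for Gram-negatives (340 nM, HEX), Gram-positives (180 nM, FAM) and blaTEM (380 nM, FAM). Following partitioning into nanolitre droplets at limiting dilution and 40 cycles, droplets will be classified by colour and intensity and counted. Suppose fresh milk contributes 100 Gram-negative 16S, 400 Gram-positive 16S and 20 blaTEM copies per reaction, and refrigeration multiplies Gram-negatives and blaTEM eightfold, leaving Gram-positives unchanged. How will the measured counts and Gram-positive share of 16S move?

A 20 µl reaction makes roughly 20,000 nanolitre droplets, and even the refrigerated sample supplies only 1,360 target copies, or about 0.07 per droplet. Most positive droplets therefore hold a single target. Although both bacterial groups use the same 16S primers, their templates nearly always amplify in separate compartments, so the extra Gram-negatives will not crowd out the Gram-positive signal.

The two FAM targets are separated by intensity, with the more concentrated blaTEM probe expected to give the brighter cluster. Only about three droplets (400 × 160 / 20,000) would contain both after storage, too few to matter even if they were misclassified.

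The Poisson-corrected counts should therefore track your inputs, with the greatest relative scatter in the 20-copy measurement. Per reaction, Gram-negative 16S will rise from about 100 to 800 copies and blaTEM from about 20 to 160, while Gram-positive 16S stays near 400. Total 16S grows from 500 to 1,200, so the Gram-positive share falls from 80% to about 33% with no drop in its absolute count.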